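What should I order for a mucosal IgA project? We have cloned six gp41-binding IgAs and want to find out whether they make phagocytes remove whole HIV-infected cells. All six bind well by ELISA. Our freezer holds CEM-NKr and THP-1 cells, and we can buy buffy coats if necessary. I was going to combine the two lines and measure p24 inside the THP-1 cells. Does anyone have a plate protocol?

Order the buffy coats, chiefly because you need primary CD4+ T cells as targets. CEM-NKr works for contact-dependent killing, yet can give no detectable engulfment by monocytes even when well infected. The probable obstacle is its bulk. Primary T cells are small enough to be taken in, whereas the line could leave you with six false negatives.

Get your monocytes from the blood too. IgA acts through CD89, which your THP-1 stock may lack.

Here is how to set up the plate:

1. Obtain untouched CD4+ cells by negative selection, and activate them for 48 hours using phytohemagglutinin. Schedule the assay for day three or four after infection. A viable population that is 10–40% p24-positive is enough.
2. Dispense 30,000 cells per well. Add an IgA series spanning 0.05–1 µg/mL, a matching irrelevant IgA series, or no antibody, and hold for 30 minutes at 37°C.
3. Mix in 90,000 monocytes carrying a tracking dye. Allow three hours, since little may happen during the first two.
4. Wash and label surface CD3 before fixing, permeabilizing and labeling p24.
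5. Select dye-positive events and set the p24 threshold from the wells lacking antibody. Calculate specific uptake as percent positive with test IgA minus percent positive with irrelevant IgA.

A good antibody might turn roughly a tenth to a fifth of monocytes positive, over a background of a few percent. Treat that as a loose guide, and try several doses and times first. Check that positive events have no surface CD3, which would mean adhering T cells, and image some to distinguish intact targets from fragments or virions.

This advice rests on few antibodies and one virus strain, and other groups' findings are mixed. If you would prefer the line for routine screening, first show that it detects an IgA that works against primary targets.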